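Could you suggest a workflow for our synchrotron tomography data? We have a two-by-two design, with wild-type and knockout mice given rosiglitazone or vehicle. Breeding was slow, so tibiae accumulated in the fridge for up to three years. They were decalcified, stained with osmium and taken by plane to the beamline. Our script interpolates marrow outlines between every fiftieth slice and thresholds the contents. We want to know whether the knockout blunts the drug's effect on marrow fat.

Hold the script until you have examined the bone walls. Old, flown tibiae can burst along the proximal shaft and shed marrow, which no scanner can recover. Interpolation would bridge the opening, and losses among treated knockouts would mimic a blunted response. Dividing by marrow volume still counts the emptied space.

1. Review coded stacks with the decalcified cortex visible. Mark a bone as ruptured if a wall defect accompanies missing or extruded marrow. Your resolution will reveal many narrow vascular canals, which do not count.
2. Tabulate ruptures by genotype, drug, sex and storage time. The link to handling is tentative, so inspect newer bones too.
3. Use one threshold, measuring above and below the tibia-fibula junction separately.
4. Compare ruptured and intact bones within each sex and design cell. Expect proximal and total deficits without a distal one, which is why bright distal staining cannot clear a specimen.
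5. Test the genotype-by-drug interaction for proximal and total fat in intact bones. Retain undamaged distal regions if step 4 supports it.

A cell without intact bones gives only lower bounds for proximal and total fat, leaving those interactions unresolved.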